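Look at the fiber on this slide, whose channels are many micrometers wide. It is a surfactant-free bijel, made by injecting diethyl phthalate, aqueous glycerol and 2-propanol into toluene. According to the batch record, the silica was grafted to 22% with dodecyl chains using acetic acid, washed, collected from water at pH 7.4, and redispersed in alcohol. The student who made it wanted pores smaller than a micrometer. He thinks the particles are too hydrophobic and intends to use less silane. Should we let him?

The usual response is to tune the grafting, and its weakness is that it overlooks particle charge. Washing alone can leave this silica near pH 3, which makes domains about tenfold coarser while scarcely altering the contact angle. In that case, you raise the aqueous pH to 7–8 before the alcohol transfer.

But his record says 7.4, so acidity is not the trouble, and 22% is high for dodecyl chains. He should do as he intends: drop to about 17%, keep the workup the same, and measure pores from center to edge.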